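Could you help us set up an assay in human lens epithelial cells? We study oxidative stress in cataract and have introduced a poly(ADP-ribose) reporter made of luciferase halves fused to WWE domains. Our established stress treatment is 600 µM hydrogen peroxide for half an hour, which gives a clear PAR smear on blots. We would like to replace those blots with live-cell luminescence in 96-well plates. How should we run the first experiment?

The most important change is to use much less peroxide. With a half-hour exposure, expect this reporter to gain signal from around 12.5 to 50 µM and lose it at higher concentrations. At 600 µM, your cells could be full of PAR yet give little light. Oxidation may interfere with the luciferase readout, though that explanation is unconfirmed. The window also comes from osteosarcoma cells alone, so find it afresh in yours.

1. Make a companion lens line with R163A in the WWE domain of the N-terminal luciferase fragment. This prevents PAR binding and exposes effects on the readout itself. In both lines, express the halves from one T2A-linked vector to balance them.
2. A day before treatment, seed both lines at one density between 5,000 and 20,000 cells per well. Allow about eight replicates per condition.
3. Give vehicle or 3.1, 6.25, 12.5, 25, 50, 100 or 200 µM peroxide for 30 minutes.
4. Replace the treatment with medium containing D-luciferin at 150 µg/mL. Let it stand four minutes and take one reading. You need no PARG inhibitor to see a response.
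5. Within each line, divide the average luminescence at each dose by the vehicle average, and plot the two curves together.
6. Select a concentration where the sensor is still climbing and the mutant is level. Where both decline, you are measuring interference. Answer a downturn by reducing the dose before trying earlier reads or another construct.
7. At your chosen concentration, confirm that blocking PARP weakens the signal and blocking PARG strengthens it.

Some lines respond poorly to peroxide, so if the whole curve is flat, try methyl methanesulfonate at a few hundred micromolar. Your blots may show nothing at the selected dose because they are less sensitive. Keep using them for any question that specifically requires 600 µM.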